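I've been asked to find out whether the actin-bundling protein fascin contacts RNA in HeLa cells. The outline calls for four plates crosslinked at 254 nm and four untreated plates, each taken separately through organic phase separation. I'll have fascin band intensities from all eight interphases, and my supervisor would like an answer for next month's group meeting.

What catches my eye is that nothing here measures RNA attached to fascin. Irradiation also raises interphase proteins with no detectable RNA on them, β-tubulin included, and my untreated plates can't account for background that depends on UV. Perhaps complexes drag free protein along, or perhaps RNA comes off during handling. That is unsettled, and I need the same test in either case.

I'll clean up the complexes with lithium chloride in isopropanol, which brings down less free protein than methanol. I must mix slowly, with rests, or lose up to half my RNA. After DNA depletion and a second precipitation, I'll split the sample equally and incubate with or without RNase for two hours at 37 °C, keeping proteases away.

The blot also gets input and unirradiated lanes. Digestion should boost nucleolin at its normal mass while β-tubulin stays flat or absent; anything else means troubleshooting. If fascin's normal-mass band clearly grows too, only in crosslinked material, I'll report binding. Otherwise I'll present it as unproven and arrange an independent assay in cells.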